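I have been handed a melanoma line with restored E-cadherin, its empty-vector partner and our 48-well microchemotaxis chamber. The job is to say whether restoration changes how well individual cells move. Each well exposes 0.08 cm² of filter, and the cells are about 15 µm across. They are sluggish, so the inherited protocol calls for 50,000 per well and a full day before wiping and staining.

First I need to know how crowded that filter gets. Coverage is cell number × footprint ÷ area. At about 180 µm² each, 50,000 cells fill it before spreading. The E-cadherin cells could grip their neighbors and stay on top, looking slower even if they are faster alone. Dissociating them carefully will not stop them from reaggregating.

A sparse load for a 0.33 cm² insert is 20,000 cells, which scales to about 5,000 here. I will run both lines at 5,000 and 50,000, fixing separate filters at 4, 8 and 16 hours, provided those fall below the doubling time. Before wiping, I will examine the tops. I want the earliest countable time with both sparse samples still mostly single. Low counts will mean scoring entire spots and using more wells.

Then I will divide restored by control counts for each density and time. Agreement at matched times would argue against crowding. If the ratios diverge, I will report both and base my answer on the sparse wells. I cannot predict the density at which trouble starts, so I need both loads.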